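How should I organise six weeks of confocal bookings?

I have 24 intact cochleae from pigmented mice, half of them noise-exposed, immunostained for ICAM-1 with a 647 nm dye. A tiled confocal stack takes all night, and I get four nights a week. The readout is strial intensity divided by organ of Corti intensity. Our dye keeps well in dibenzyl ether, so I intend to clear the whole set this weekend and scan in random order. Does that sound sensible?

Best answer: Clear four at a time, and scan each set within a week of its entering dibenzyl ether (DBE). Your dye may last, but after one to two weeks in DBE the stria itself begins to fluoresce in your channel, and it can eventually outshine the antibody. A confocal collects that light just as a light-sheet instrument does. Your later ratios would be inflated, and a random order would merely spread the error over both groups.

Start dehydrating each set about three days before its booking, and never rock the tubes, because that can tear the organ of Corti. Stagger the staining in future. For now, keep the rest dark at 4 °C in PBS with azide, which is a sensible but untested hold.

Alternatively, go straight from ethanol into ethyl cinnamate, provided your objective tolerates it and ICAM-1 shows through the extra pigment. That gives several stable weeks, although six would need checking.

These timings are qualitative, so scan controls lacking primary antibody throughout and watch for a rising strial signal.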